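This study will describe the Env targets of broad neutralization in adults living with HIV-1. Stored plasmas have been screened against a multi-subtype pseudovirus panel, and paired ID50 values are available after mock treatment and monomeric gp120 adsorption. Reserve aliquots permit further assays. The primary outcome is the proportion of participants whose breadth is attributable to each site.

Labeling poorly depleted plasmas as non-N332 could miss around half of N332 responses and inflate the apex, interface and gp41 totals. We will therefore assay all plasmas on single and double N332-supersite glycan knockouts, irrespective of depletion. Dependence will require a parent-to-mutant ID50 ratio above two in more than three backgrounds, preferably from different subtypes, and will override a negative adsorption result. Because evidence from other cohorts is inconsistent, the analyst will cross-tabulate both assays and report what fraction of our N332-dependent plasmas resisted depletion.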